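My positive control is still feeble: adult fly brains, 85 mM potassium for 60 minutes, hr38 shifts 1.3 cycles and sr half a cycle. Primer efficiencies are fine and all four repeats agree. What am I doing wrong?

Probably just harvesting too early. Dissected fly brains respond more slowly to KCl than to optogenetic or thermogenetic firing, so shifts like yours (about 2.5-fold for hr38) are unsurprising at an hour. I'd consider these causes in order:

1. The response is still building. Keep the brains in KCl for 90 minutes, then lyse immediately. The peak is uncertain and may be later, so try 120 too.

2. Your baseline is high. Handling and injury can switch on the same genes. Dissect gently, rest the brains for 60 to 90 minutes in oxygenated saline at room temperature, and stimulate by exchanging the liquid.

3. Too little calcium is entering. Check the recipe, because dissection salines may omit calcium and standard HL3 contains 20 mM magnesium, which opposes influx. Use about 2 mM calcium and 4 to 8 mM magnesium.

4. The treatment is too harsh. KCl added on top of saline contributes roughly 150 mOsm, so replace NaCl with KCl mole for mole. Use a shallow dish, as brains piled in a tube run short of oxygen.

To separate these in one day, check the saline first, then run groups of about eight brains: freshly dissected, plus mock and KCl at 60, 90 and 120 minutes. Measure Hsp70 alongside your markers, and take the earliest time that gives a strong hr38 shift over its mock. If the mock is well above fresh brains for hr38, baseline induction is hiding your response, so add the rest. If Hsp70 stays high and hr38 weak throughout, try a 10 minute pulse followed by 80 minutes in normal saline.

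It is also worth trying intronic hr38 primers on your existing RNA, since nascent transcript rises earlier and often shows a larger change. You will need DNase treatment, random priming and a no-RT control.

If you still get two- to threefold, use hr38 alone as your control, because half a cycle is too little to rely on. For a bigger window, switch to CsChrimson in intact, retinal-fed flies and harvest at 60 minutes.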